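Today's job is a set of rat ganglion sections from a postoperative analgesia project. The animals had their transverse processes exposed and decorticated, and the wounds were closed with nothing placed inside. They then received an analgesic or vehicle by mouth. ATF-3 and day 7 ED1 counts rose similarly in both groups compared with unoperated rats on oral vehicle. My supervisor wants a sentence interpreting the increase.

I should attribute the macrophage rise to the operation and report no detectable added drug effect. I would hesitate if both groups carried a buffer-soaked collagen sponge, since that can recruit macrophages to nearby ganglia beyond what surgery does, without raising ATF-3 further. But these wounds were closed empty and dosing was oral, so the operated vehicle group already represents surgery alone. I will calculate operated vehicle minus unoperated vehicle for the surgical effect, then analgesic minus operated vehicle for the drug effect, each with a confidence interval. No additional group is needed.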